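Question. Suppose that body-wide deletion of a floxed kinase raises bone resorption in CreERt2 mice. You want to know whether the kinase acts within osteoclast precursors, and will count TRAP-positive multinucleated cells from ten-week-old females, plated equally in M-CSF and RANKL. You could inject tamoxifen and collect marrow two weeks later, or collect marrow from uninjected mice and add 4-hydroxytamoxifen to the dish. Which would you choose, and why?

Model answer. In the first design, the groups live in different surroundings before they enter a common assay. Cells can retain a state after the conditions that induced it have gone. Acinetobacter baumannii from an unshaken starter, for instance, builds much more biofilm on glass than bacteria from a shaken one, even when diluted to equal density.

Here the mouse is the starter culture. Two weeks among mutant stroma and altered hormones may prime or enrich precursors, and any extra osteoclasts would be wrongly credited to the kinase's absence from the precursors themselves.

I would choose the second design. With salt-inducible kinases, marrow forms more osteoclasts after global deletion although deletion in culture has no detectable effect, so the first design cannot establish an intrinsic role. Split macrophages from uninjected Cre-positive and Cre-negative littermates between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours. Confirm deletion by genomic qPCR, then add RANKL, including a submaximal dose. The intrinsic effect is the treated-minus-vehicle difference in Cre-positive cells, less that in Cre-negative cells.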